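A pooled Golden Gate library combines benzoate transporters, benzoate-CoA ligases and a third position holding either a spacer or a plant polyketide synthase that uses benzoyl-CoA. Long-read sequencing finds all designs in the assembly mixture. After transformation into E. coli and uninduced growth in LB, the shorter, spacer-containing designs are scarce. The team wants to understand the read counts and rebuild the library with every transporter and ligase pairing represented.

A design's read count reflects both its assembly and its host's growth. These designs assembled, so adding more of their DNA is unlikely to help.

Consider growth. Leaky expression and trace acids from yeast extract can produce thioester at a small rate, f. If consumption releases CoA at rate r, the trapped amount T follows dT/dt = f − r, ignoring dilution. With a spacer, r is near zero. Neglecting new synthesis, a CoA pool of size P then lasts about P/f, and P is small. With a consumer whose capacity exceeds f, accumulation stops. Because f is tiny, even a sluggish synthase may qualify.

Therefore, replace the spacer with a working consumer in every design, and in every intermediate containing both other genes. Choose one whose cosubstrates the host makes. Check uptake and thioester formation in recovered clones, since inactive variants also escape.

This mechanism is inferred from qualitative benzoate cloning evidence and cannot predict read counts. Test it by comparing the original library's composition after growth in defined and rich media.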